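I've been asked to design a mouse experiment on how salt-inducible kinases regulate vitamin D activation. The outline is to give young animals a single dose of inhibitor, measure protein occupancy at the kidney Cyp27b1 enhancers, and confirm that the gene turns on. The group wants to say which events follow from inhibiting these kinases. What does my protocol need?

Kidney chromatin from a dosed animal records both the drug and any hormone that the drug has raised. Here I need to think about parathyroid hormone (PTH), which sits upstream of the salt-inducible kinases (SIKs). It activates protein kinase A, which phosphorylates CREB and inhibits SIKs, freeing CRTC2.

YKL-05-099 raises PTH in about an hour, and that is the likely explanation for its severalfold effect on enhancer phospho-CREB. A simple drug-versus-vehicle design would have me attribute all of it to the target. SK-124 recruits CRTC2 and raises neither PTH nor phospho-CREB, so it is my starting compound.

First, I'll set up C57BL/6 groups for intraperitoneal SK-124 (40 mg/kg in 15% hydroxypropyl-β-cyclodextrin), YKL-05-099 (30 mg/kg in PBS with 25 mM HCl), PTH itself, and the corresponding vehicles.

Second comes serum, which I mustn't skip, because results aren't uniform between labs. I want PTH at 0.5, 1 and 3 hours and at every harvest, with vehicle sampled alongside. Should vehicle raise it, I'll change the vehicle or handling. A rise with drug alone calls for blockade or a different inhibitor. Calcium and phosphate can look normal throughout, so they are no shortcut. I'll add FGF23, a suppressor of the gene that both drugs raise.

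Third, I'll take chromatin 30 minutes after PTH, before its phospho-CREB signal fades. The inhibitor groups get one hour for chromatin and three for mRNA.

Fourth, I'll pull down CRTC2 for SIK inhibition and phospho-CREB for upstream activity, divide treated by vehicle normalized read density, and examine raw counts wherever baselines are low.

Finally, I'll sort the responses. Those common to both drugs are probably on-target, though maybe indirect. Those limited to PTH and YKL-05-099 are probably hormonal, with hormone or receptor blockade needed for proof. I will report as effects of SIK inhibition only the events that also occur without increased PTH.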